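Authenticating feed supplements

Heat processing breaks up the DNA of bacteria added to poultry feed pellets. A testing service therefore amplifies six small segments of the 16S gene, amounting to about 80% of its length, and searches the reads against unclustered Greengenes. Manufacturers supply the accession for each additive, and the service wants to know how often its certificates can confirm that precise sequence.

Assume that most accessions cannot be confirmed individually. About 40% of database entries are distinguishable with six perfect amplicons, and about 20% with V4. Additional segments eliminate many lookalikes, but one survivor, differing only in unsequenced bases, prevents confirmation.

Those rates reflect one panel across the whole database, so test each declared accession. Simulate amplification of all references, retain the bases read without primers, and group entries with matching sequences and failures throughout. Certify an exact database match only for an amplified entry with no companions. Otherwise, name the group.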